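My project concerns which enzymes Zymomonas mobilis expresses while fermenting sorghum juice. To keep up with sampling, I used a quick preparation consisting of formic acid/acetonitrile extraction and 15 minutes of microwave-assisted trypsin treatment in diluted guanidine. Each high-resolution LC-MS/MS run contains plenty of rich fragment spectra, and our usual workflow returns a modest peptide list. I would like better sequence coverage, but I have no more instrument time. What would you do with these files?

Most people would first add variable modifications, loosen the mass tolerance or nudge missed cleavages from two to three. The first two will not help if the right sequence is missing from the candidates, and the third goes only partway. Your quick digest has probably left many long peptides spanning several intact trypsin sites. Allowing five missed cleavages typically yields a little over twice as many peptides as allowing two, easily repaying the larger search space.

I would proceed in this order.

1. Convert every precursor chosen for fragmentation to a neutral mass with M = z × (m/z − 1.0073), and plot the distribution. Work from the raw scans, because your current results cannot display peptides that the search ruled out. Only a small minority should exceed 3,000 Da after complete digestion, whereas a rapid preparation can put half or more there. Do this even if the mean charge is an unremarkable 3+.

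2. Set missed cleavages to five and the maximum peptide mass to around 6,000 Da. Open up the permitted lengths and charges until they accommodate the ions you recorded.

3. Pick early, middle and late fermentation samples, and run each at every limit from two to five. Leave the remaining settings alone and count peptides at 1% false discovery rate. If five still clearly beats four, try six and above. Adopt the smallest limit that captures nearly all the gain, and use it throughout the time course.

4. Make sure the newly identified sequences really have the additional uncleaved sites and comfortably outscore decoys. View some of their isotope clusters, since charge calls become less dependable at high mass.

5. If the list grows substantially, revise the digestion before your next fermentation. You could try 60 minutes at 50°C, although that remedy is unproven.

Experience with this preparation is limited, and the benefit above five is unknown, so step 3 decides for your organism. Count proteins separately, as they need not increase in proportion.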